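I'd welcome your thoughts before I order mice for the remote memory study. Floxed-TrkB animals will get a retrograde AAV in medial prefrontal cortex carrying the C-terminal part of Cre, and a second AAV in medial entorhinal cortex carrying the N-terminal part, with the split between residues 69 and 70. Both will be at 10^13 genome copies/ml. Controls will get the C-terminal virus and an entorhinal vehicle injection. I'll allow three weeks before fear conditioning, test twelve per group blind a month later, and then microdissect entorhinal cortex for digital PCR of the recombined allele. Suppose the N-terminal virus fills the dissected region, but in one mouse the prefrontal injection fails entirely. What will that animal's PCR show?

If this mouse gave a misleading positive result, the step hidden from the controls would be the N-terminal virus acting alone, since control animals never receive it. At high titre across the whole dissected region, even weak activity could accumulate over seven weeks. However, residues 1–69 contain only a small helical portion of Cre. The catalytic residues, including tyrosine 324, and most of the DNA-binding surface lie in the other fragment. Abundant expression cannot supply that missing chemistry. Residual activity is more conceivable for the large C-terminal piece, but this mouse has none, and the planned controls test it.

A positive could also come from recombined DNA carried over from another animal during dissection or PCR setup. With clean tools and blanks, that should amount to a few stray partitions at most, well below the signal from a successfully targeted projection.

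The PCR should therefore show essentially no recombined allele, matching the background in controls, with the floxed allele intact despite excellent entorhinal transduction. The assay will correctly identify the failed injection, and the animal should be excluded from the deletion group under a criterion set in advance.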